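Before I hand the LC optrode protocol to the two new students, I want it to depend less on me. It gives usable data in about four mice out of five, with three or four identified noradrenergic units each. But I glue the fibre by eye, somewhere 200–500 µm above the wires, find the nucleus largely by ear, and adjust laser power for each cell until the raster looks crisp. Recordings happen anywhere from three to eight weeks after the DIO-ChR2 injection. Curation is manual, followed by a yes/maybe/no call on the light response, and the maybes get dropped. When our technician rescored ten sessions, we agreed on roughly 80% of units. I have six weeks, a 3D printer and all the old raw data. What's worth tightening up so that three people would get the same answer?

Tighten the tagging decision first, since you can start with existing data, and tuning power by eye before dropping the maybes makes your sample depend on the operator.

1. In week one, classify your disagreements with the technician as sorting or tagging differences. Freeze one sorter configuration, curate blind to the light response, and set quality limits, such as fewer than 0.5% of intervals under 2 ms.

2. In week two, script the tagging call. Start with a consistent rate increase during 1 s pulses over the preceding second (paired permutation test, p < 0.01) and a correlation above 0.9 between evoked and spontaneous waveforms. Report latency and jitter without requiring tight locking: weakly expressing LC cells reach threshold slowly, and indirect excitation is unlikely because LC cells appear to inhibit their neighbours. Evidence on this is mixed, so confirm that opsin is confined to TH-positive cells and, ideally in slices, that opsin-negative neighbours aren't excited. Estimate false positives with sham pulse times. Keep the old maybes, and report whether including them or the slow responders changes anything.

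3. In week three, print a jig that holds the fibre about 300 µm above the wire tips, or wherever your best implants had it. Set the final gap under a microscope, because printers are rarely accurate enough, and measure each fibre's transmission.

4. Replace laser tuning with a fixed series, such as 1, 2, 5 and 10 mW at the tip, each with 100 pulses of 5 ms at 0.5 Hz, to measure timing. For the tagging call, give twenty 1 s pulses, 20 s apart, at one fixed power, piloting up to 20 mW with an opsin-free control for heating. Narrow recordings to four to six weeks after injection, unless the old data show no effect of timing.

5. In week four, turn your ear into a checklist: jaw-responsive Me5 cells just laterally, broad spikes at roughly 0.5 to 5 Hz, and a burst then pause after a pinch. Add audio clips of hits and misses.

6. Use the last fortnight for independent scoring of ten fresh sessions, aiming for kappa above 0.8, and have each student find LC while you watch silently. Whatever you itch to say belongs in the protocol.

Inject the practice mice now so they are ready in time.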